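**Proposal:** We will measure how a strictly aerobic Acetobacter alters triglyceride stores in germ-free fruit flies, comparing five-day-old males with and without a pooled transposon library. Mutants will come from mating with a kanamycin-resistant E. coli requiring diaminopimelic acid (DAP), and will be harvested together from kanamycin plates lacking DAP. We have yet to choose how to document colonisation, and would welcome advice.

**Review:** Fat stores vary greatly with sex and age, but using males of one age settles that.

My concern is that an organism needed only for construction is kept out of the experiment by a single barrier. Anything that crosses such a barrier is harvested with the product, and a sterile host gives it room to expand.

Here kanamycin cannot touch the donor, so everything rests on withholding DAP. In mouse work the donor can get through and appear in the animals, perhaps because traces of DAP or neighbouring cells sustain it. Whether it would persist in your flies or their food needs testing. If it did, it could shift triglyceride either way, and you would publish the shift as an Acetobacter effect. The germ-free controls would stay clean, since they never meet the library.

Please therefore document colonisation with methods that can detect surviving donor, which Acetobacter-specific qPCR cannot. After outgrowth, plate the inoculum anaerobically on glucose-containing medium with and without DAP, confirming that a donor control grows and pure Acetobacter does not. Growth only with DAP suggests donor, while growth without it suggests an escapee or another contaminant. If donor appears, add an independent counterselection that Acetobacter tolerates, then recheck purity and insertion diversity.

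Whatever the plates show, shotgun-sequence flies and food, including germ-free samples, extraction blanks and a donor-spiked control. Claim monocolonisation only if Acetobacter is the sole bacterium detected, and state the detection limit.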